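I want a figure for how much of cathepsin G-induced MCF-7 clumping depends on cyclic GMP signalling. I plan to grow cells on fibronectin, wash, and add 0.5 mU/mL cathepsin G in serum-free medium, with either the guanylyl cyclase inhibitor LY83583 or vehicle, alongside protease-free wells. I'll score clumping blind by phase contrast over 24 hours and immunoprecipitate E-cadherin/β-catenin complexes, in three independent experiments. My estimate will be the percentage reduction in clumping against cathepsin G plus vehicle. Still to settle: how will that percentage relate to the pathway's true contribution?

The obvious reading is that a 70% reduction, say, would mean that 70% of the clumping depends on cyclic GMP. That requires LY83583 to block the pathway fully while leaving everything else alone.

However, LY83583 is a redox-cycling quinone that generates superoxide at the concentrations used to lower cyclic GMP. Over 24 hours without serum, that stress can impair movement, adhesion and survival, all of which cells need to clump. Vehicle wells do not share it, and protease-free wells have little clumping to lose. Fewer E-cadherin/β-catenin complexes would fit either explanation. Incomplete inhibition would push the estimate downwards, but I cannot assume that the errors cancel.

The percentage will therefore measure sensitivity to LY83583, and will probably overstate the pathway's contribution by an unknown amount. Clumping could fall substantially even if cyclic GMP played no part. Before assigning a figure, I need to check viability and cyclic GMP levels, test rescue with 8-bromo-cGMP, and see whether ODQ or guanylyl cyclase knockdown gives a similar reduction.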